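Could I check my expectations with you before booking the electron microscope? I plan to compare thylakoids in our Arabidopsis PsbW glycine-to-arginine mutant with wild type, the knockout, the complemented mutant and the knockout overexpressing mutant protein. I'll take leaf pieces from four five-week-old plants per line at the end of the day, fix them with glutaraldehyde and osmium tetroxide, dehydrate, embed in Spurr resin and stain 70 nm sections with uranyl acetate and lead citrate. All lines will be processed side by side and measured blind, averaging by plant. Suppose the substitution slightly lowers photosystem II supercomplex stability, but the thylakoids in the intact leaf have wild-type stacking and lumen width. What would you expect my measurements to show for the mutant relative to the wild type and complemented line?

Glutaraldehyde and osmium fixation was largely worked out on animal tissue, and it relies on fixative arriving quickly and on compartments holding their volume until crosslinked. A leaf is less cooperative, with its cuticle, air spaces and large vacuoles. Thylakoids can shrink or swell during fixation and dehydration, so absolute lumen widths may differ from those in life. Small pieces and vacuum infiltration help, and any remaining distortion should be shared by lines processed together.

The more serious question is whether less stable supercomplexes would make the mutant respond differently to processing. That would require stacks that hold normally in the leaf but give way in fixative. Stacking depends mainly on light-harvesting complex II and electrostatic interactions between membranes, and glutaraldehyde crosslinks these protein-rich membranes in place, without the detergent extraction that exposes weak supercomplexes. A slight loss of stability is unlikely to produce a measurable difference that way.

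End-of-day chloroplasts will also be full of starch, which bends and crowds thylakoids. This would bias the comparison only if the lines differed substantially in starch and you measured compressed regions. You should still find enough grana clear of the granules and cut perpendicular to their membranes.

I would expect the mutant to match both wild type and the complemented line in layers per granum, repeat distance and lumen width, within plant-to-plant scatter. Go ahead and book the microscope, and keep the lighting at harvest consistent. Normal images would be entirely compatible with the supercomplex defect, which native gels are better suited to detect.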